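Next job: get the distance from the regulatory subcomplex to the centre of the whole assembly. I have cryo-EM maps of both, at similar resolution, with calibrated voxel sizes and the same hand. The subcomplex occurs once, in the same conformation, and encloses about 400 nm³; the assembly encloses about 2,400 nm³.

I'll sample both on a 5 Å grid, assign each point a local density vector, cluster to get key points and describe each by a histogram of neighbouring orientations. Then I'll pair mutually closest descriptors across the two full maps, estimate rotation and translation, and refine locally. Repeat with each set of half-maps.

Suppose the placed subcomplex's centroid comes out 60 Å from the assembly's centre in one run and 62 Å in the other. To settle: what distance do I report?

Consider what the subcomplex experiences in each map. Once vitrified it stays in the same conformation, and scale and hand agree, so a correct rigid placement exists. Its surroundings, however, differ. Alone, it has solvent on every side. In the assembly, some of those faces touch other protein, which changes the density vectors, shifts the clustered key points and alters the orientation histograms. By the time it is described numerically, the same piece of protein may no longer look the same.

This effect is unlikely to be small. A volume of 400 nm³ corresponds to a sphere of roughly 46 Å radius, so descriptor neighbourhoods a few tens of ångströms across will often include an interface. Moreover, the subcomplex makes up only a sixth of the assembly, leaving roughly five-sixths of the candidate key points as decoys. Mutually closest descriptors need not be true partners, and at 5 Å sampling many protein patches look alike. False pairs can therefore readily dominate the estimated transformation, after which local refinement merely settles the subcomplex into the nearest wrong density.

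The half-map repeat offers little protection. Both runs contain the same interfaces and decoys, so they can make the same mistake. Even different placements could give 60 and 62 Å, since a radius says nothing about direction or orientation, and such a value is unremarkable inside an assembly of roughly 83 Å equivalent radius.

Neither value, nor their 61 Å average, should be reported yet, because misplacement is a substantial possibility. Repeat the matching within a subcomplex-sized mask moved across the assembly, or run an exhaustive rotation and translation search using masked local correlation. Accept a pose that clearly outscores the alternatives and whose internal features visibly match, then measure its centroid distance. About 61 Å is justified only if that verified placement reproduces it.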